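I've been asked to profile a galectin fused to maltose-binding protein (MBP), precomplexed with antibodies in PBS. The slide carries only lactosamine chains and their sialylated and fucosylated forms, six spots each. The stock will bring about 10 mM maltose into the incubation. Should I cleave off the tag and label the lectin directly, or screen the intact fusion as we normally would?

I'll be putting two sugar-binding sites on the slide, one of them occupied only by a fairly weak soluble ligand. Such cover can fail when a surface presents something the site prefers. With MBP, 10 mM maltose can leave signals on printed maltotriose and longer maltodextrins, probably aided by antibody clustering. On a slide bearing those, I'd use 10 mM maltotriose during binding and 1 mM in the washes.

But the tag needs somewhere to land. Every glycan here is built on lactosamine, and there are no starch fragments or related α-glucans. How well maltose competes is irrelevant when there is nothing to compete against.

Cleavage would cost protein for no gain. I'll screen the intact fusion with the ordinary buffer, washes and controls.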